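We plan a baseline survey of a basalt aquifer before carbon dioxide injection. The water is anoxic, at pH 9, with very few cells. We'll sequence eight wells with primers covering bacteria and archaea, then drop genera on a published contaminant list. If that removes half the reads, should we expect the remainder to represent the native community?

You would be treating everything that a detector fails to flag as clean, but detectors stay equally silent about forms outside their range. In photoelectron spectroscopy, a whole step in a molecule's relaxation can be missed, possibly because the probing light cannot eject an electron from that state.

Your list's range is mostly bacterial, like the surveys behind it. Expect any contaminating archaea to remain, at double their original share: 3% becomes 6%. Your baseline could then include organisms that never lived there.

Methanogens do occur in extraction blanks, with no established safe abundance cutoff, so passing the filter and suiting anoxic water don't make them native. Sequence field, drilling water, extraction and no-template controls with those same broad primers. Compare exact variants first, and accept as probably native those that recur in wells but are missing from controls.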